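Open a vaccinated trout and you may find dark spots on the fat beneath the injection site. The standard side-effect scale can still rate that fish as nearly normal. It mainly grades adhesions, counting pigment only at its severest grades, and trout can develop pigment with no adhesions at all.

Now take bacteria selected to make more of an enzyme. We often detect extra copies of its gene through a fluorescent marker next door. But a duplication can end between the two, leaving the marker unchanged, and we wrongly record a single copy.

In each case, the event gets counted only if a second event accompanies it. Keep that in mind for this analysis problem.

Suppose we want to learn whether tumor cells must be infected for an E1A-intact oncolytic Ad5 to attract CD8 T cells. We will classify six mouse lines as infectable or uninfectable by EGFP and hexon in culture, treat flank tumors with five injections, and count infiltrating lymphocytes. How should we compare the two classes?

Ask first how a line earns its label. It must admit the virus, our duplication, and also carry the infection far enough to show those proteins, our copied marker. A line that stalls early lands among the uninfectable, like the spotted trout among the healthy. If its tumors then fill with T cells, we will announce that infection is unnecessary, on evidence from infected tumors.

And we know this kind of stall occurs, though only from one melanoma model. Mouse cells can remain dark, hexon-negative and alive at enormous doses while expressing E1A, raising MHC I and CD80, and forming tumors that respond to treatment.

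So define your classes by E1A. Blot at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, with an immediately washed sample and a permissive human line. Settle faint bands by RT-qPCR, including a no-reverse-transcriptase control. Every line with new E1A belongs in the infected class, even if that leaves you no uninfectable class to compare.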